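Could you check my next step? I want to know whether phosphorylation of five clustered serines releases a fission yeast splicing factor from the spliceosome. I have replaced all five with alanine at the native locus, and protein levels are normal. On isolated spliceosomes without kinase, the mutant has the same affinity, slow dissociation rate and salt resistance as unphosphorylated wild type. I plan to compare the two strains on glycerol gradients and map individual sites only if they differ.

A factor accumulates in heavy fractions when it binds normally but cannot leave. A full alanine mutant can hide that defect if its extra substitutions loosen binding enough to bypass phosphorylation, which is the reason for testing subsets early. Your mutant holds on just as firmly as unphosphorylated wild type, so go ahead as planned. Compare bound fraction, growth and splicing in replicate cultures, and map sites if you see retention. If release is normal, these phosphorylation sites are probably unnecessary for it under your conditions.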